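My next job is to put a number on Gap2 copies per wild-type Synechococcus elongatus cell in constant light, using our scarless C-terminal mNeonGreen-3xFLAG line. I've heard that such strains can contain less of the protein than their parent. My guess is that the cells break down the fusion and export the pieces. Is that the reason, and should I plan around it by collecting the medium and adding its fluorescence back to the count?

The shortfall itself is real. Gap2 tagged this way is about half as abundant as in wild type under constant light. Inserting the tag is probably responsible, but how it does so hasn't been settled. Degradation and secretion could explain it, and so could making less protein in the first place.

That rules out building my estimate on the medium. If the cells simply synthesize less, there is nothing outside to add back. A direct comparison with wild type gives the right correction in either case, so that is where my effort should go.

First, I'll verify that all chromosome copies are tagged and the selection cassette has been removed. A line still carrying the cassette with its second mNeonGreen and extra terminator is usually brighter, but I couldn't safely credit that signal to Gap2.

Second, I'll grow replicate tagged and wild-type cultures in the same medium and light, and harvest them at the same density. I'll get tagged copies per cell from calibrated fluorescence, subtracting the wild-type background.

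Third, I'll blot a dilution series of each extract with an antibody against Gap2 itself, since anti-FLAG can't detect the wild-type protein. If I can't obtain one, I'll use mass spectrometry on peptides found in both forms. Total protein will be my reference, because untagged Prk declines along with its tagged partner.

Fourth, I'll divide the tagged level by the wild-type level. If that ratio is around one, I'll leave the count alone. If it is plainly different, native copies equal my count divided by the ratio.

Anyone who needs a figure sooner gets twice the tagged count, marked as interim, with bounds covering everything from no deficit to one considerably worse than half. Seeing fluorescence follow native abundance across other proteins wouldn't change this, since they could all be low together.

I'll skip collecting the medium and start the paired cultures.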